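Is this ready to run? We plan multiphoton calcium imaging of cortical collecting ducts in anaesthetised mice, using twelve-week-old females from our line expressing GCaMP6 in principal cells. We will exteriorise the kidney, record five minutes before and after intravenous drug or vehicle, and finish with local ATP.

Best answer: Reading a probe inside an intact organ does raise a delivery question. When a label must travel in from outside, cells that it fails to reach can pass for nonresponders. That is probably why Rhod-2 AM injected under the capsule loads proximal tubules but hardly marks collecting ducts, even with export blocked, and why that dye needs micropuncture.

But this failure requires an externally supplied indicator. Your principal cells make their own GCaMP6, so there is no journey to obstruct.

Go ahead without a loading step. Keep the equal recording windows and vehicle group that you have planned. They already allow for spontaneous duct activity, which with Rhod-2 produces roughly threefold peaks that can resemble drug responses.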